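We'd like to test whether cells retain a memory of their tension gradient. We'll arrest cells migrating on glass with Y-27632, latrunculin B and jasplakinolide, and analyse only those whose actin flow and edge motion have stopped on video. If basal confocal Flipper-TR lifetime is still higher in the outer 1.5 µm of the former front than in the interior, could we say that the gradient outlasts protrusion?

The obvious objection is incomplete arrest, which your video criterion answers.

Consider instead what else your outer sample contains. A reading taken at a structure's limit can include whatever adjoins it, and that contribution remains when the real signal has gone. Selenite stuck to the outside of plankton, for instance, survives saline rinses and is reported as though the cells had absorbed it.

For you, the outside material is unadhered membrane sharing the optical section at the outline. Its lifetime exceeds that of glass-adhered membrane by about 0.25 ns, so you could report memory in a cell whose basal tension is uniform.

Arrested cells do keep a high-lifetime rim of 1–2 µm, probably for this reason, and retracting edges have it too. Your result wouldn't show persistence. The gradient that protrusion creates is a roughly linear decline over 10 µm or more, so test that. Mark front and rear before treatment, omit the outer 2–3 µm, and fit out to 10–12 µm with the same window before and after. Expect about 0.01–0.02 ns/µm beforehand. Arrest should flatten it, and only a front slope surviving beyond the rim would support memory.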